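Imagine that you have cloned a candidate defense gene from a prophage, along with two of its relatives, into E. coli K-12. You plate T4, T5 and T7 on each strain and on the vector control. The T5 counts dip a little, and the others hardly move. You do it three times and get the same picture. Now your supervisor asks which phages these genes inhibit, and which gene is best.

Measure multiplication in liquid for all nine pairs before you answer. A phage making far fewer progeny can still form a plaque, so your three repeats may all understate protection. Infect matched cultures at about one phage per thousand cells. Stop when the control has amplified at least a hundredfold and is still climbing, remove the cells, and titer on a defense-free host. Divide control amplification by defended amplification, take log10, and rank within each phage. Liquid's advantage rests on one gene family, so show your supervisor both assays.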